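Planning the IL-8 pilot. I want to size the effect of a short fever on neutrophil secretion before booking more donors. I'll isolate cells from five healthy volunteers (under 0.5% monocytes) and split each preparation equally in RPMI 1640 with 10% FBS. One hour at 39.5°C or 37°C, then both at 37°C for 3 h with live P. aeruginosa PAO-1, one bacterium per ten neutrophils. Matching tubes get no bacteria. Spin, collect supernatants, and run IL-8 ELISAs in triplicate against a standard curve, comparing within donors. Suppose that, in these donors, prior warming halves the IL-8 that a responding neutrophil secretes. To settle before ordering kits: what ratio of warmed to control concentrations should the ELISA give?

The ELISA responds to all the IL-8 accumulated in the supernatant, so I need to ask whether anything breaks the proportionality between that and secretion per responding cell.

Could warming followed by infection simply kill more neutrophils? To mimic a halving, it would have to remove roughly half the secreting cells early on. One hour at 39.5°C is mild, and the starting bacterial load is low. PAO-1 will multiply, but over three hours I would expect only a small difference in survival between arms. An endpoint viable count would confirm that.

Could other sources mask the change? Monocytes make much more IL-8 per cell, but below 0.5% they are probably a minor contributor. Even if a fifth of the control signal came from sources unaffected by heat, the ratio would only move to 0.6. The bacteria-free tubes let me subtract spontaneous release, though not stimulated monocyte output.

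Could Pseudomonas proteases destroy the IL-8? They are produced mainly at high bacterial density, and this is a short, dilute culture containing serum protease inhibitors. Any equal fractional loss would also cancel in the ratio.

I would therefore plan on a warmed-to-control ratio of about 0.5, calculated within each donor after subtracting the matching bacteria-free value, assuming a similar fraction of cells responds. Raw concentrations may give a ratio somewhat closer to one, while no effect of warming would give about 1.0. I would order the kits and run the first supernatants neat and diluted to find the working range.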